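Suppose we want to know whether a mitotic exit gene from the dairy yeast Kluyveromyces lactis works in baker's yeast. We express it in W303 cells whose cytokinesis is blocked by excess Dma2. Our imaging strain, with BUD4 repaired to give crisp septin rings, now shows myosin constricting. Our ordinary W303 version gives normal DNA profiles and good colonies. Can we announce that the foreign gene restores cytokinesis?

Not yet, because you have described two different genotypes. Ordinary W303 makes a truncated Bud4, and restoring this septin stabilizer can change the answer. Think of hyperactive Tem1. Under excess Dma2, it brings back septin clearance and proliferation with either allele, but division by flow cytometry returns only with the truncation. Mix the backgrounds and you may claim a rescue your filmed cells never achieved. Repair everything and you may undersell it.

So make BUD4 a variable. Build control, excess Dma2, foreign gene and the combination with each allele, giving eight strains. Use the real truncation, since a deletion lets septins clear by itself. Run synchronized cytometry and spot assays on all eight. Film the repaired four, plus at least the truncated blocked and rescued pair.

Confirm the block in each background, then ask four separate questions there. Do septins leave? Does myosin constrict? Does the 1C peak return? Do colonies grow? Only then compare alleles. Nobody knows the mechanism, and some suppressors work despite full-length Bud4, so your gene needs its own test.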